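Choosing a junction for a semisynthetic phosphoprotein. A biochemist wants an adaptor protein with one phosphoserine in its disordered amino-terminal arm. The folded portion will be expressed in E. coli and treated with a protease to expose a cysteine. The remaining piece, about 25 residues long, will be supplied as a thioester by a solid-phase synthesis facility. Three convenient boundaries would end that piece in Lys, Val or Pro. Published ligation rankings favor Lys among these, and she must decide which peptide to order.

Order the peptide ending in Lys, as the rankings suggest. Val and Pro thioesters ligate slowly, whereas Lys usually reacts at a useful rate.

Residue tables need more caution when the thioester comes from an Mxe GyrA intein fusion. Such a precursor spends hours inside bacteria, where a readily cleaved Lys, Arg or Gln junction may hydrolyze and waste up to about half the material. Gly is then a sensible starting point in a flexible linker, although laboratories report mixed outcomes and a pilot gel should confirm the choice. This peptide is assembled chemically. It is never attached to an intein and never passes through a cell, so that loss cannot occur and gives no reason to substitute Gly.

Verify the mass and purity of the delivered peptide, and confirm that the recombinant partner has a free amino-terminal cysteine. Combine small amounts near neutral pH with a thiol catalyst, approaching 1 mM if both remain soluble. Follow product formation by gel or mass spectrometry, then scale up and test the adaptor's binding activity.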